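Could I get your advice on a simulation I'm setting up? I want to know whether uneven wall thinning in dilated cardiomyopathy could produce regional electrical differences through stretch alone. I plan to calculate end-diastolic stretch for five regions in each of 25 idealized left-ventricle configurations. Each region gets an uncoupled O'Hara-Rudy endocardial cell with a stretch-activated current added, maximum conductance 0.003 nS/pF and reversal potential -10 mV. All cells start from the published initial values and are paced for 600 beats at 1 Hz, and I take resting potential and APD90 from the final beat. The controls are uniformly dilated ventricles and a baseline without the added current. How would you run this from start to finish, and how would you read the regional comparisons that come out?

In O'Hara-Rudy, IK1 holds the resting potential near -88 mV. Your added current is inward there, roughly 0.23 pA/pF at full activation, which should depolarize the cell by about a millivolt. It is outward above -10 mV and inward during late repolarization, so its effects on APD90 partly cancel, and I'd expect modest changes.

Voltage responds immediately, whereas intracellular sodium adjusts over hundreds of beats. Could leftover drift pass for a regional difference? It would have to be large and differ between cells. Yours share the same starting values, already reasonably close to 1 Hz conditions, and get ten minutes of identical pacing. Most adjustment will be over, and the common remainder largely subtracts out. Any part that differs is itself caused by the stretch current, so 600 beats is adequate for this comparison.

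I'd first calculate the five stretches in each configuration, using the same filling pressure and material law throughout. Convert stretch to conductance with one fixed rule, such as a linear rise from zero to your maximum. Then pace all 125 cells and the baseline with identical stimulus and solver settings. On beat 600, take resting potential just before the stimulus and measure APD90 from maximum upstroke velocity to 90% repolarization.

Subtract the baseline from each result, calculate the range across each ventricle's five regions, and compare uneven with uniform ventricles at matched dilation. Thinner, more stretched regions should rest at less negative potentials, while uniform dilation should shift regions more nearly together. Regions that both reach maximum conductance will be identical. These runs are deterministic, so report effect sizes against the degree of thinning.

Wider ranges with uneven thinning would show that stretch alone is sufficient to create regional electrical differences in this model. They describe intrinsic cell behaviour, which coupling would smooth in tissue.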